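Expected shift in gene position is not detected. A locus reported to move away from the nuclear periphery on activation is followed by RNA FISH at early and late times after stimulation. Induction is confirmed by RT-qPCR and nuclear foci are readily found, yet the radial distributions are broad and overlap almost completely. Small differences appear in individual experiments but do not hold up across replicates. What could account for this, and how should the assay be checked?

The likeliest explanation is that RNA FISH shows only transcribing alleles. If movement precedes or accompanies activation, the visible alleles have already moved at both times, and the silent peripheral population is never measured.

1. The baseline is missing. Perform DNA FISH on unstimulated and stimulated cells, ideally with intronic RNA FISH to classify alleles as active or silent. Record RNA signals before denaturation if they do not survive it.

2. Some foci may not be transcription sites. Exonic probes can detect retained RNA elsewhere in the nucleus. More foci than gene copies suggests this, but even a single compact focus can lie away from its gene. Intronic probes usually resolve it. In the combined assay, check that the original foci lie within about 1 µm of an allele in 3D, and measure position from the DNA signal. Until then, the distributions describe only where the RNA is.

3. The measurement may blur a small shift. In flat nuclei, a locus that looks central can touch the upper or lower lamina. Measure 3D distance to lamin B1 staining, and check whether stimulation changes nuclear size.

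4. The locus may not move in this system. Induction does not require relocation, so compare the cells, stimulus and timing with the original report.

The quickest discriminating test is DNA FISH at zero and the late time, including a known lamina-associated locus and a constitutively interior one. Score about 200 alleles per condition in three experiments, treating each experiment as the replicate. If the controls separate but the target stays put, accept that there is no substantial shift, with lamin B1 DamID as an independent check.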